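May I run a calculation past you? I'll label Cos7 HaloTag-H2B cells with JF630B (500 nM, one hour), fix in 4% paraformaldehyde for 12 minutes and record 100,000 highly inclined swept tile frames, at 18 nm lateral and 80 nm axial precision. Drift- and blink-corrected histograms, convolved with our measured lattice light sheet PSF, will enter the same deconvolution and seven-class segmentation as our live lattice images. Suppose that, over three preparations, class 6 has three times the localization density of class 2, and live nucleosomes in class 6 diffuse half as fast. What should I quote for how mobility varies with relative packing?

Your densities come from fixed cells on one microscope and your mobilities from live cells on another, so I first want to know whether a class means the same thing in both. Your localization precision is several times finer than the lattice resolution, so convolving with the measured PSF gives essentially the same blur, and the deconvolution and segmentation are then identical. Fixation can alter fine structure, but it would have to rearrange chromatin over hundreds of nanometres to confuse classes as far apart as 2 and 6, which is unlikely with this routine treatment. Any uniform shrinkage cancels in the ratio.

Blinking is corrected, and incomplete labelling should also largely cancel, so localization density is a reasonable measure of relative nucleosome density. That leaves a density ratio of 3 and a diffusion ratio of 0.5, each of which should carry its spread across preparations.

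I would quote that nucleosomes diffuse half as fast in chromatin that is about three times as densely packed, comparing class 6 with class 2.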